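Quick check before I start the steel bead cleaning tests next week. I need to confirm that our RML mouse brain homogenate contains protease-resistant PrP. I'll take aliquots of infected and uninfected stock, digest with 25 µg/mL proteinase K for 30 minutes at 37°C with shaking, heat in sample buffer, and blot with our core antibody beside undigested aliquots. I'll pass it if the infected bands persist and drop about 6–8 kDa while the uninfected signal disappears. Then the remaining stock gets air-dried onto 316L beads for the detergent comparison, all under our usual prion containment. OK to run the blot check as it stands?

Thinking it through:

What could make this blot give the wrong answer? My first thought is overdigestion, but RML PrP is robustly protease resistant, and 25 µg/mL for 30 minutes at 37°C is a mild, conventional treatment. I would expect the core to survive comfortably. An antibody against the amino terminus would miss the trimmed product, but a core antibody avoids that problem.

Underdigestion is more plausible, because the efficiency depends on total protein and detergent, neither of which is specified. However, the uninfected digest tests exactly that, assuming the stocks are comparably prepared. Surviving normal PrP would fail the stated criterion rather than produce a false pass. Requiring a size shift adds further protection, since undigested protein would remain at its original position. A drop of about 6 to 8 kDa fits removal of the amino terminus, leaving three glycoforms between roughly 19 and 30 kDa.

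I also wonder about the absence of a protease inhibitor, since proteinase K remains active in SDS and could attack PrP as it unfolds. Prompt heating near boiling inactivates the enzyme quickly, though, and with an abundant RML signal I would not expect that brief window to change a qualitative result.

Could the check compromise the bead work? Only aliquots are digested, so the material dried onto steel is untouched. Drying may alter how easily it is removed, but that belongs to the cleaning comparison and has no bearing on whether the starting stock contains resistant PrP. The blot does not measure infectivity, and the pass criterion makes no such claim.

I see nothing here that warrants a change, and I am confident the controls would expose the likely failures. Yes, run the blot check as it stands.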